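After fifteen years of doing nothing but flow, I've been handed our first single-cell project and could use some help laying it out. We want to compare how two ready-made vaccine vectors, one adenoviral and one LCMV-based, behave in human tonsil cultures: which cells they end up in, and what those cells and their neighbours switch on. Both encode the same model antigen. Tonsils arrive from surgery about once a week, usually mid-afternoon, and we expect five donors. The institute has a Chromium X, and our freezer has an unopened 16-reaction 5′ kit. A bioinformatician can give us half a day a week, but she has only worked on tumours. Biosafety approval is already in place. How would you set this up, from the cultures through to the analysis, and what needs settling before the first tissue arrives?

I'd run mock, adenoviral and LCMV cultures from each donor, using 15 reactions and leaving one for a pilot. Use the kit unchanged: LCMV RNAs lack poly(A) tails, but its oligo-dT primer still captures them. Sensitivity is uncertain in tonsil or with a non-replicating vector, and may differ between your two vectors, so the pilot matters.

1. Before tissue arrives, check the kit's expiry and that you have matching chips, library reagents and indexes. Have your bioinformatician add both vectors to the human reference, annotated as exons, including LCMV's NP, GP, L and Z where present, with the shared antigen included once.
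2. Use a practice tonsil to titrate both vectors by antigen flow staining. Hashtag the three conditions in your pilot reaction and compare RNA detection with flow by cell type, expecting LCMV mainly in myeloid cells. Only if LCMV detection is poor despite clear staining, add an NP-specific reverse transcription primer or sequence sorted antigen-positive and negative cells.
3. Dissociate on arrival, rest overnight and add vectors next morning, using about six million cells per mL. Harvest at 24 hours.
4. Aim for over 85% viability, 10,000 cells per condition and 30,000 read pairs per cell. B cells will dominate, so enrich myeloid cells consistently and measure true frequencies by flow.
5. Annotate against a tonsil atlas, and call vector-positive cells against empty-droplet and mock backgrounds. Compare positive, bystander and mock cells within each cell type using donor-paired pseudobulk, remembering that bystanders may include missed infections.

Your flow experience transfers well, as calling positives is essentially gating.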